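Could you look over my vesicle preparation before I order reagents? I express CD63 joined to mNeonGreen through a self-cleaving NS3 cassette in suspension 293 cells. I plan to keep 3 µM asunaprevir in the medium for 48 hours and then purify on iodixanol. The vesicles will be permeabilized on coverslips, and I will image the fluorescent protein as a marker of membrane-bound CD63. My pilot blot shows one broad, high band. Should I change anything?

Keep the asunaprevir. Inhibited production causes trouble when an experiment needs soluble cargo inside vesicles, because the cargo stays tethered after purification and warming does not release it. For that purpose, you would omit the drug.

You are using mNeonGreen to mark membrane-bound CD63, so you need it to stay attached. Cleaved protein could escape during permeabilization and would no longer report where its anchor is.

1. Add 3 µM asunaprevir at transfection and maintain it until the 48-hour harvest.
2. Purify at 4°C by differential centrifugation, iodixanol flotation and a PBS wash.
3. Image promptly, or store aliquots at −80°C.
4. Blot each batch for mNeonGreen. The fusion should lie roughly 60 kDa above the free protein, and CD63 glycosylation can explain its breadth. A small drug-free culture will show where the released form runs.
5. Include vesicles from untransfected cells to set the imaging background.

If the free band is barely detectable, the batch suits your experiment and you can proceed as planned.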